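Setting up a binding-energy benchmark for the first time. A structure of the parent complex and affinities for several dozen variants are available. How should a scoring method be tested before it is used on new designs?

Test whether it ranks your measured variants better than a simple baseline, using the exact protocol planned for new designs.

1. Convert comparable affinities using ΔΔG = RT ln(KD variant/KD parent), keeping nonbinders as limits.
2. Prepare the structure once, then model parent and variants identically, averaging scores over 10 to 20 models each. Try two model builders, including Rosetta, before rejecting a score, since a builder's systematic errors survive averaging and may hide a useful score.
3. Fix settings beforehand. If you tune them or pick the best builder and score pair, cross-validate with whole positions held out to prevent leakage.
4. Plot prediction against measurement, and report Spearman correlation and top-ten hit rate with bootstrap intervals.
5. Compare against ranking by the mutated residue's buried area.

A correlation of 0.4 to 0.6 is respectable, but check that a few dead variants aren't driving it. If your set contains few improvements, you have only validated rejecting bad designs, so test 10 to 20 new predictions before committing.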